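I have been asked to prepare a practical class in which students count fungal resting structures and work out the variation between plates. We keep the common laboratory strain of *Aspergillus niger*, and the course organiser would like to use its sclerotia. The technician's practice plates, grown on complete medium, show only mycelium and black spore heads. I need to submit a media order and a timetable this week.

More of those plates would leave the class counting nothing, because this strain makes essentially no sclerotia on ordinary media. It can make plenty when induced. I will order malt extract agar containing 10 mL Triton X-100 per litre, since the detergent fails in complete or minimal medium. Six days before class, I will spread 25–100 conidia per plate and incubate at 30°C. Students can then inspect colony margins and calculate sclerotia per well-separated colony. Yields vary, so I will rehearse once with our stock to learn what counts to expect.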